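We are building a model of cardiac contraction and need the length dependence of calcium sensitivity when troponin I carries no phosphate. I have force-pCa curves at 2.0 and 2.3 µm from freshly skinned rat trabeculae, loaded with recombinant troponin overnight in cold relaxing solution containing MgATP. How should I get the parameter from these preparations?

Troponin that enters fresh muscle unphosphorylated may not stay that way. Residual kinases probably act overnight, so your curves could represent roughly one phosphate per troponin I. That mechanism is unproven, so check with Phos-tag blots.

Unless phosphorylation is already low, repeat the recordings with dephosphorylation as the final preparation step. Rinse away ATP and EGTA, then give lambda phosphatase (3,000 units/mL, 1 mM MnCl₂) one hour at room temperature. Wash thoroughly in relaxing solution, measure both lengths promptly and divide the pCa50 difference by 0.3 µm. Your parameter will also reflect other proteins losing phosphate.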